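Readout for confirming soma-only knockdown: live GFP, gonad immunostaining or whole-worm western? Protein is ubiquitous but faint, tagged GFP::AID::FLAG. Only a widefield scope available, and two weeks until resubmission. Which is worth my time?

Do the gonad immunostaining, because it can show both somatic loss and germline retention, and dissection avoids much of the background that hides faint GFP on widefield.

1. This week, dissect about 20 adults each from auxin-treated, untreated, untagged and tagged no-TIR1 groups. Keep the intestines attached as your somatic comparison.
2. Fix in 2% formaldehyde for 10 minutes, then cold methanol for five. Stain overnight with anti-FLAG M2 at about 1:500, followed by a far-red secondary and DAPI.
3. Quantify germline and intestine at identical exposures against the no-TIR1 group, subtracting the untagged background, and repeat next week.

Match your experiment's auxin dose and duration, since eft-3p::TIR1 sometimes depletes germline protein too. If germline signal drops, report the site of action as unresolved.

If staining is weak, try anti-GFP. Live imaging is worthwhile only if untreated worms are clearly brighter than untagged ones. I'd skip the western, since a residual band could mean either spared germline or incomplete somatic depletion.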